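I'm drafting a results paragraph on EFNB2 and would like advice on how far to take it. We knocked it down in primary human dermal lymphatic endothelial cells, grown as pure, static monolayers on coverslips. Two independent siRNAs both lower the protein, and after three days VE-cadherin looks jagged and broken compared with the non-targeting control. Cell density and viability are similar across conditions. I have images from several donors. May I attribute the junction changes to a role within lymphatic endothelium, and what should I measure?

You may, if the scoring confirms it. Attribution gets difficult in an animal, where injured collectors can upset the junctions of capillaries draining into them, including capillaries that never lost the gene. Your cells sit on coverslips and drain into nothing, so you can read the knockdown in the usual way.

Start by coding the images and picking equally confluent fields from the nuclear channel. Assign each cell border to one of four classes: linear, thick or reticular, jagged, or discontinuous. Divide the count in each class by the total borders scored, and average the coverslips within each donor and condition. Then compare each siRNA with the non-targeting control, paired by donor. Give most weight to agreement between the two siRNAs, because that argues against an off-target effect.

If both shift the borders toward jagged and discontinuous classes, state that cultured lymphatic endothelial cells need ephrinB2 to maintain their junctions. Ordinary monolayers form mostly continuous contacts, so describe the breaks as disruption and avoid calling them buttons.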